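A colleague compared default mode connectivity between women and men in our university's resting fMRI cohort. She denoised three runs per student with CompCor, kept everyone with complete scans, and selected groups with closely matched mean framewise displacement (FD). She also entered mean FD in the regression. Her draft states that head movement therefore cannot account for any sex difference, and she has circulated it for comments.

The matching supports only the statement that average displacement was similar. Overall magnitude covers roughly half the variation in motion features, and the sexes might still differ in movement's frequency balance or persistence. Evidence for that is exploratory, and the direction of any bias is unknown, so she should examine her own traces.

She needs twelve features per run: mean, median, standard deviation, skewness, log maximum, gamma shape, gamma log scale, three Hurst estimates from wfbmesti, and two maximal overlap wavelet measures. These are the proportion of variance at 0.01–0.08 Hz and the log ratio of fast (above 0.08 Hz) to slow (0.005–0.01 Hz) variance.

After averaging across runs and standardizing, she should extract principal components, verify their loadings in split halves, and compare the sexes on features and scores. Most importantly, she should regress about five components from connectivity, adding more until the features no longer predict the residuals in a partial least squares permutation test.

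The revision should show both adjustments and acknowledge that breathing, global signal and removal of real variance remain concerns.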